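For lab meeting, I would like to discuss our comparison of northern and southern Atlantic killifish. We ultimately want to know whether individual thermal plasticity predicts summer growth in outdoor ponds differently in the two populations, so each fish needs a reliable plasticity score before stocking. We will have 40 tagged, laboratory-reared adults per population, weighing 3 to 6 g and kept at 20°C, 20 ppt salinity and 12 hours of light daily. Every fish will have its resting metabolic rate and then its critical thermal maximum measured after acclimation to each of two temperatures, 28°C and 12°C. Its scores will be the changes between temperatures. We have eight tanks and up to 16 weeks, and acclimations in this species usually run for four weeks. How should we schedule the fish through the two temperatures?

Our reflex would be to counterbalance, sending half the fish to 12°C first and half to 28°C first. That protects an average temperature effect from being confused with time. But we need to compare individuals, and each fish can only experience one order. If growth, handling or the first thermal maximum test affects the second measurement, that effect enters the warm-minus-cold score with opposite signs in the two groups. Identical fish could then get different scores.

We could adjust for order statistically, but we would be estimating the correction from few tanks, possibly separately for each population. The groups would also reach the ponds with different recent thermal histories, which could affect growth itself.

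What would a single order cost us? Mean plasticity would be confounded with time and prior testing. However, a shift shared by a population's fish doesn't change its slope of growth against score, and those slopes are our question. Individual differences in carryover could still blur the scores, but counterbalancing wouldn't remove those either.

Cold first seems better. Cold-acclimated fish reach their thermal maximum at a lower temperature, and they grow less while acclimating. Ending warm also leaves them closer to summer conditions. Since acclimation tends to run more slowly in the cold, the customary four weeks might measure speed of adjustment as well as its extent, so our spare time belongs there.

Let's put every fish through the same order, with four tanks per population. We would allow six weeks for cooling and acclimation to 12°C, one for testing, two for recovery and gradual warming, four at 28°C, one for testing and two for common recovery before stocking. That is 6 + 1 + 2 + 4 + 1 + 2 = 16 weeks. We should test fish in the same sequence both times, interleaving populations, and weigh them at each test so that size changes don't pass for metabolic plasticity.

We can be fairly confident this gives more comparable individual scores, while accepting that the mean change won't be a pure temperature effect.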